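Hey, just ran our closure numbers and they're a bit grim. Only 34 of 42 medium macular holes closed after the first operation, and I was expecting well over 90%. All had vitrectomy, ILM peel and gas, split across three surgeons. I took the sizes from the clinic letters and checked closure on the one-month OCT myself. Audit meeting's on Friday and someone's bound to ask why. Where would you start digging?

I'd start by remeasuring the holes on the preoperative OCTs, because my best bet is that some weren't medium by the day of surgery. Clinic letters can carry estimates or measurements from an off-center slice, and holes grow on the waiting list. Measure minimum linear diameter on the slice with the widest opening, in all 42 and ideally masked to outcome, and note the time from scan to surgery. Use radial scans if you have them, since horizontal slices can miss an oval hole's widest axis. With only horizontal scans, flag readings of about 360 to 400 µm as possibly large. Keep unadjusted horizontal values for comparison with any benchmark measured that way. If the failures cluster above 400 µm or after long waits, report closure by remeasured size and propose a repeat OCT just before surgery, with an inverted flap considered for large holes.

Next, read the eight failures' notes for high myopia, trauma, previous detachment or symptoms lasting over six months to a year. These holes close less readily, and published benchmarks often exclude them. Apply any exclusions to the successes too, and show both rates. While you have the scans open, check that your definition matches the benchmark's, since a hole with bridged inner retina and a residual outer defect normally counts as closed.

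Then compare surgeon, gas, posturing advice and any recorded poor early gas fill or difficult peel. A shared factor would justify reviewing that step, but with about 14 cases each you can't fairly rank the surgeons. Show them their cases before the meeting.

Chance may contribute, though I wouldn't lead with it. Your 81% has a 95% confidence interval of roughly 67 to 90%, so it does look low against an expected 95%. Check the theater log for missed cases, particularly successes followed up elsewhere.

If time is short, do the eight failures first. For Friday, bring one line per failure with remeasured size, scan pattern, duration, wait, operative details and the result of any reoperation, since people will want the final closure rate too. If nothing stands out, say so and propose a prospective reaudit with standardized measurements.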